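Read hastily, a genotyping gel can suggest that a polyploid plant retains an intact gene when both copies carry insertions. The reassuring band comes from a related locus of the same length, as sequencing reveals. Agreement with a predicted size cannot exclude a relative that shares it.

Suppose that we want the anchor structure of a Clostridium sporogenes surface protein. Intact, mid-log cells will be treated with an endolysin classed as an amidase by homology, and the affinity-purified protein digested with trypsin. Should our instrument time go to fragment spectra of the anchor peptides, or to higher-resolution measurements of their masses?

Mass, like band length, leaves the order of the parts unread. An untrimmed tripeptide stem is the expected product here, but a tetrapeptide lacking its first alanine has the same formula. No resolution separates them, so tripeptides could be overreported.

Choose fragmentation, the counterpart of sequencing. In intact C. difficile treated with the presumed amidase CD27L, stems can begin at D-Glu, leaving a lone alanine at the C terminus. The responsible enzyme is unknown, and in C. sporogenes such trimming is only a suspicion. To settle it, search with and without L-Ala. For unamidated stems, the trimmed form should lose Glu (129.043 Da) while retaining alanine, whereas the tripeptide should lose 71.037 and 200.080 Da. Require several concordant ions.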